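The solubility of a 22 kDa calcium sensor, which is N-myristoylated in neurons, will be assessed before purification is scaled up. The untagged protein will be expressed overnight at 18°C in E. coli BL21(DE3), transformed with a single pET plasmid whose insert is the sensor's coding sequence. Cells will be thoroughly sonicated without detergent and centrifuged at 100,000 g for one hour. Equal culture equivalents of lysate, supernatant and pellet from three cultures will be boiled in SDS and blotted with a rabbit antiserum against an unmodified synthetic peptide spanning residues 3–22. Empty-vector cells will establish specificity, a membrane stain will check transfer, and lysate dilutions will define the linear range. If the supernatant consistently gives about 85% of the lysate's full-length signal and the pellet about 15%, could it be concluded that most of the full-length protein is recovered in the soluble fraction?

The estimate depends on the antiserum recognizing soluble and insoluble protein equally well. Its epitope lies close to glycine 2, where the myristoyl group is attached in neurons. If acylation weakened antibody binding and also drew protein onto membranes, the blot would understate the pellet. But E. coli has no N-myristoyltransferase, and the only plasmid supplies the sensor alone. There should therefore be no myristoylated population to miss. Removal of the initiator methionine leaves residues 3–22 intact, and boiling in SDS should largely erase differences in epitope exposure due to folding or aggregation.

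Could the fractionation put protein in the wrong place? An hour at 100,000 g sediments inclusion bodies, membranes and large aggregates, and there is no detergent to disperse them. Unbroken cells should be scarce after thorough sonication, and any that remained would add soluble protein to the pellet, making 85% conservative. A pellet that dissolved poorly or was partly discarded would be more troublesome, but the supernatant is compared directly with the whole lysate, and the two fractions add up to that total. Substantial loss during separation is thus unlikely.

The usual weaknesses of a blot are also covered. Equal culture equivalents make the lanes comparable, the dilution series guards against saturation, and the membrane stain would reveal uneven transfer. Empty-vector cells exclude a bacterial protein masquerading as the sensor. Fragments lacking the N terminus would escape detection, but the claim concerns only full-length protein. With three cultures agreeing, ordinary densitometry error could shift the percentage somewhat, but could hardly turn 85% into a minority.

Remaining in the supernatant does not establish that the protein is monomeric or binds calcium, nor does it predict how the myristoylated neuronal form behaves. The proposed conclusion requires none of those things. It can be concluded with high confidence that most of the full-length protein is recovered in the soluble fraction under these conditions, and the assessment should proceed as designed.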